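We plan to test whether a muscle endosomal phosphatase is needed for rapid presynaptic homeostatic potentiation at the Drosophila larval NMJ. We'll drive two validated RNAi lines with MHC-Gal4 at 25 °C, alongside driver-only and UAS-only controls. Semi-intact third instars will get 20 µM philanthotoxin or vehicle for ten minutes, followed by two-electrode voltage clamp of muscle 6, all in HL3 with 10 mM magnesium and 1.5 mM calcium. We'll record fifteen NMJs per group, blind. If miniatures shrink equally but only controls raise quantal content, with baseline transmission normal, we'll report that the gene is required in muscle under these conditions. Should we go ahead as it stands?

Our claim would rest on a failure to increase release, so we should ask what else could hold quantal content flat in the knockdowns. The calcium is the first candidate, since release at 1.5 mM is substantial and a synapse near its limit has little left to add. But 10 mM magnesium tempers release, and this junction can potentiate under these conditions, partly by enlarging its releasable pool. Our controls would have to compensate in the same saline from the same baseline, so a limit peculiar to the knockdowns would itself be a phenotype. Voltage clamp also spares us nonlinear summation.

We could also be misled if the challenge never took hold. An endosomal defect might change the glutamate receptor mix and hence philanthotoxin sensitivity, while overstretching a preparation can prevent induction. Our criterion already demands equal shrinkage of miniatures, though, and we incubate semi-intact. Losing the smallest events in the clamp noise would make us underestimate quantal content, but with matching amplitudes that bias should be similar across genotypes, and blinding keeps our handling even.

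Then there is whether we could blame the wrong gene or tissue. Two validated lines agreeing makes an off-target explanation unlikely, and the UAS-only animals cover insertion effects and leaky hairpin expression. The driver-only animals cover Gal4 itself. MHC-Gal4 acts in muscle, and hairpin knockdown in flies is essentially cell autonomous, so we have little reason to suspect silencing in the motor neuron.

Finally, the knockdown runs through larval growth, so the phosphatase might prepare the signalling machinery beforehand without acting during those ten minutes. Either role would satisfy the statement that it is required in muscle under these conditions, and normal baseline transmission would argue against a generally sick synapse.

We can be fairly sure that this design supports the sentence we intend to write, with fifteen junctions per group a reasonable number for detecting lost compensation. We will go ahead as it stands.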